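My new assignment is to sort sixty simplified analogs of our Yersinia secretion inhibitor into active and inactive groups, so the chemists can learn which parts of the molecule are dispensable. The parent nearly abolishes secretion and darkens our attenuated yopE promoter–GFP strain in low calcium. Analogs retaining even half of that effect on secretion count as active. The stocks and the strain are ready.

Ordinarily I would sort by GFP and blot only the dim cultures, but that could label useful analogs inactive. GFP falls through feedback that seems to need roughly a 70% secretion block, so half-active analogs could match vehicle wherever I draw the line.

I'll therefore quantify secreted Yops on gels for all sixty, loading by cell density, and score 1 − (analog − secretion-null)/(vehicle − secretion-null). Repeatable, nontoxic inhibition counts even in bright cultures. Since the threshold is poorly established, I'll also titrate the parent and plot GFP against secretion.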